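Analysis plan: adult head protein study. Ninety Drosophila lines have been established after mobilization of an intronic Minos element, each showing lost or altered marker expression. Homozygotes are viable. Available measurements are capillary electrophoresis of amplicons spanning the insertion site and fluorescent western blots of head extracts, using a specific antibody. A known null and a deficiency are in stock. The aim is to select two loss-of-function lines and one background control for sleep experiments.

Every line will be blotted before any is excluded, regardless of amplicon length. Even accurate sizing cannot detect changes outside the amplicon, and complete Minos excision with intact exons can coexist with undetectable protein. Only one characterized allele supports this concern, so we will assume no frequency and will record any normal-sized lines with low protein.

Each blot will carry positive and null extracts, and the band must be absent from the null. S will be unsaturated band intensity minus local background, normalized to total protein. Residual signal will equal (S_line − S_null)/(S_control − S_null), with cutoffs drawn from variation among independent control extracts.

Reproducibly reduced lines will be tested over the deficiency and the null, with protein and sleep compared against corresponding heterozygotes. Noncomplementing lines will undergo cDNA rescue and whole-locus sequencing, including introns, alongside the parent and the background control. That control must be a precise excision with normal protein and sleep.

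Confirmed alleles will be retained even without coding changes. Blotting may miss inactive proteins that retain the epitope.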